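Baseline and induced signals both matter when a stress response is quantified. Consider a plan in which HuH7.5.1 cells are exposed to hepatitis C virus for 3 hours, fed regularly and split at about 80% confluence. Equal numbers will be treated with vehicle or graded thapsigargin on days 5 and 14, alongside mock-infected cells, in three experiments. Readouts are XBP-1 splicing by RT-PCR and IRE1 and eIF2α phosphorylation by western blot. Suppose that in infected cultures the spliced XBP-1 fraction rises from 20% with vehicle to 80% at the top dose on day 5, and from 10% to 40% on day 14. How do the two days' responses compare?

Let's put both days on the board. Day 5 goes from 20% to 80%, a gain of 60 points, and day 14 goes from 10% to 40%, a gain of 30. Both are fourfold, so we could have flawless controls and still wrongly conclude that nothing changed. A fraction stops at 100%, which caps day 5 at fivefold while allowing day 14 tenfold. If we instead ask how much of the remaining unspliced pool shifts, we get 60 out of 80, or 75%, against 30 out of 90, or 33%. The equal folds conceal a real drop in output.

Now suppose we called that drop adaptation and were wrong. Working backwards, the step our mock cultures can't see is selection during infection, since they share the passaging but not the viral pressure. To halve the signal, nearly unresponsive cells would have to make up about half the culture. From a starting share of, say, 1%, they would need roughly a twofold advantage per generation over the six to eight generations between our measurements. Routine splitting won't do that, although heavy virus-induced death could. The most obvious survivors, cells that escape infection, should still respond to thapsigargin like mock cells, so they could explain the lower baseline but hardly the lower top-dose signal. Selection for stress resistance remains possible, but it would only change our explanation of the difference between the cultures.

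So we report a weaker XBP-1 response on day 14, with half the baseline, half the top-dose level and half the induced increment, despite the same fold change. We show the full dose curves beside same-day mocks, attributing the decline to prolonged infection if the mocks hold steady, and use the IRE1 and eIF2α blots to see how broadly it extends. Whether individual cells adapted is a separate question.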